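In HEK293 cells, GluN1/GluN2A NMDA receptors reach the surface within about an hour of synchronized release from the endoplasmic reticulum (ER) without detectably accumulating in the Golgi. Golgi colocalization then misses their export and could make normal receptors look retained, so surface staining at 60 minutes is your best bet for comparing variants. Results differ between labs, so check the pattern in your own cells.

These receptors possibly bypass the Golgi, but they could also cross it too quickly, or in too small a fraction, to show up. Surface staining works either way. It separates moderate defects, which lose about a third of the signal, from severe ones, which leave about a tenth or less, though that does not establish that it ranks variants better than colocalization.

When setting up the assay, measure wild-type surface staining and Golgi enrichment (mean receptor intensity inside the Golgi mask divided by that outside) at 0, 15, 30 and 60 minutes, alongside GluN1/GluN3A as a positive control for enrichment. Use colocalization only if your own receptor's Golgi signal rises, and troubleshoot release and staining if the control stays flat or nothing reaches the surface.

Put extracellular mNeonGreen and the ARIAD module, which holds receptors in the ER until ligand is added, on GluN1-1a, a splice variant that cannot leave alone. Tagged GluN2A paired with a GluN1 splice variant that can leave alone leaks to the surface without ligand. This isn't a like-for-like comparison, since either the partner or the tag placement could be responsible.

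Cotransfect tagged GluN1-1a and untagged GluN2A at 1:2. After about 24 hours, add 1 µM release ligand for 60 minutes. Include untreated cells for every variant and ligand-treated cells expressing tagged GluN1-1a alone, both of which should show essentially no surface signal. Fix for seven minutes in 4% paraformaldehyde. Without permeabilizing, stain with anti-mNeonGreen and a spectrally distinct secondary antibody, then refix.

For each cell, divide background-subtracted surface staining by native mNeonGreen fluorescence, aiming for at least 50 cells per condition across independent transfections. Normalize to released wild type and analyze log-transformed values with variant and ligand as factors. This measures net surface delivery, so add an antibody-uptake assay if internalization could explain a difference.

The flat Golgi curve applies to rat GluN1-1a/GluN2A in fixed HEK293 cells with the cis-Golgi marker GM130, and surface arrival also holds for human subunits. Colocalization still works for GluN1/GluN3A, which accumulates in the Golgi by about half an hour. Check before relying on either pattern in neurons, in other cell lines or with other subunits.

By default, confirm how wild type behaves in your cells, then compare GluN1/GluN2A variants by surface staining 60 minutes after release.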